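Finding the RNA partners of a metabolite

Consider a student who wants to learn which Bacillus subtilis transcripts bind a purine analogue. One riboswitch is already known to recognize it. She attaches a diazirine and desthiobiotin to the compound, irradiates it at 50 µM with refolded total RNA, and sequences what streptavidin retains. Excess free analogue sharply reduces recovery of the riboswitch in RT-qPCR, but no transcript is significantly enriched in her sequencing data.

A quick reading would declare the probe selective and the transcriptome empty of further targets. Neither conclusion follows, since even the known partner was missed. Desthiobiotin or its linker seems to associate loosely with RNA, and photolysis makes these encounters covalent. Washing cannot remove the resulting background. Competition shows that the riboswitch binds the ligand, but says little about everything else on the beads.

The remedy is to keep the tag away until photolysis is over. The student should crosslink a version bearing only the diazirine and a compact alkyne, precipitate the RNA, and attach desthiobiotin azide by copper-catalyzed click chemistry. Roughly half the material may be lost, a price worth paying even with scarce RNA.

A diazirine-alkyne lacking the purine goes through identical steps. She should titrate from 10 to 100 µM, choose the best ratio of riboswitch recovery to that of two unrelated transcripts, and sequence triplicates against this control. Support for this design comes from a single ligand–riboswitch pair, which makes her own titration an important check.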